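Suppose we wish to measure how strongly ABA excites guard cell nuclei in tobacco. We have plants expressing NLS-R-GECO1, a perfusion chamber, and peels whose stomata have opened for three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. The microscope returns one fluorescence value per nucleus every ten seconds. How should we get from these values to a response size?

Write the fluorescence approximately as F(t) = R + b(t) + s(t), where R is resting brightness, b is activity caused by the bath, and s is activity caused by ABA. We want s/R.

Before treatment, s is zero, so the baseline mean is F₀ = R + m, where m is the mean of b during that period. Normalizing gives

y = (F − F₀)/F₀ = (s + b − m)/(R + m).

Bath activity therefore does two kinds of damage. It adds peaks to the numerator, and it shrinks real responses by the factor R/(R + m). Since both b and s are irregular, subtracting a control trace cannot recover s. We need b to be near zero during the experiment.

Staying in opening buffer assumes that this is already true. In Arabidopsis guard cells, however, 20 µM CaCl₂ suffices to drive nuclear fluctuations, even with 50 mM KCl. Leaving it out quiets the nuclei without a chelator, and y reduces to s/R. The procedure follows.

1. Test whether tobacco behaves likewise, since the evidence is limited to one laboratory and one nuclear sensor in Arabidopsis. Record for the full duration with and without CaCl₂, including a vehicle switch. Proceed if omission gives flat traces and preserves ABA responses.
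2. Open stomata in the complete recipe, then perfuse with that recipe lacking CaCl₂. Avoid delays, as extended deprivation might reduce s.
3. Average 30 frames over five minutes to obtain F₀.
4. Supply 20 µM ABA for 45 minutes, still without calcium, or b would return just as s begins.
5. Apply 100 mM CaCl₂ for five minutes to distinguish unresponsive cells from failed sensors.
6. Within the ABA period, count excursions that rise and fall by at least 0.5 in y, checking this cutoff against noise. Integrate the response as Σ(y₁ + y₂)(t₂ − t₁)/2 over successive frames.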